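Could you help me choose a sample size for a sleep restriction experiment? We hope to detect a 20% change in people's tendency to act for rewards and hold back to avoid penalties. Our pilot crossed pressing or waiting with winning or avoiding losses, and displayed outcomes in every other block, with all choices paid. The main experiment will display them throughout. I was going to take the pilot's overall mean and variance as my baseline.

Your pilot includes no-feedback blocks, and your main experiment will not. Those blocks can show around 40% more Pavlovian bias despite better accuracy, as people curb pressing mostly for penalty cues. Pooling could exaggerate your target effect and leave you underpowered.

Recompute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from accuracies within each block type. Base your calculation on the feedback blocks' variability and 20% of their mean. The increase is not firmly established, so check all four conditions in your pilot. Any gap could reflect either caution or reduced perceived control.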